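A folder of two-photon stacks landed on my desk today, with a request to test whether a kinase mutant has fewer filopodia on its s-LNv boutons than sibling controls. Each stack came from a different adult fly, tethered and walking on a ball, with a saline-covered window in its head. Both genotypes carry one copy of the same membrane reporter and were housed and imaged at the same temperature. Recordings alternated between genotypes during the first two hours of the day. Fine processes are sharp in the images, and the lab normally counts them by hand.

What could make a straightforward count misleading? With these neurons, my main worry would be fixative. It removes the numerous slender filopodia on the boutons while leaving a convincing arbor, so two genotypes can end up looking equally bare. Had I been given stained slides, I would ask for freshly dissected, unfixed brains imaged by native fluorescence.

These flies were walking during acquisition. The terminals were alive and had never met fixative, so that loss cannot have occurred. The lab's normal count is appropriate.

First, I will replace the filenames with random codes. While still blind, I will set aside any stacks with motion blur, an incomplete terminal or signs of damage such as beading and swelling.

Second, I will write down what qualifies as a branch, a bouton and a filopodium, including the shortest protrusion I can reliably resolve. I will score the three separately, stepping through the slices so that overlapping processes do not merge.

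Third, I will record filopodia per terminal and divide by that terminal's bouton count to get filopodia per bouton. I need both, because a mutant with fewer boutons could have a lower total even if each bouton were normal.

Fourth, I will plot counts against reporter brightness and, if it was logged, time since surgery. That will help me spot faint labelling or a declining preparation.

Finally, I will decode the files and estimate the genotype difference with a confidence interval. Each fly contributes one value per measure, however many boutons it has.

A membrane-targeted label may alter remodelling, and so may temperature, but neither differs between these siblings. I will state both in the methods. If the mutant has lower counts and the routine checks are clean, I will report that it has fewer filopodia in the early day under these conditions.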